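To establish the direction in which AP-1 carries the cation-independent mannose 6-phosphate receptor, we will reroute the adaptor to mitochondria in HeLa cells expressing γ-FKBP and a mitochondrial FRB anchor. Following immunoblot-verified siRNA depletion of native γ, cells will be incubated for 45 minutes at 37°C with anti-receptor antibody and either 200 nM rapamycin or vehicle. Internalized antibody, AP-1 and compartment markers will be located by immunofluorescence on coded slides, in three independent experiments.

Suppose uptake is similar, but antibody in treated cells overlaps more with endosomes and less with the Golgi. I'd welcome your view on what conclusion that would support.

Your antibody labels receptor at the surface and follows it through endosomes toward the trans-Golgi network. If AP-1 served only to export receptor from the Golgi, removing it should let labeled receptor arrive there and then hold it up. If AP-1 serves the return journey, the label should stall in endosomes. Your pattern fits the second prediction, and similar uptake argues against a defect in endocytosis.

One alternative is that rapamycin moves the receptor by inhibiting mTOR, which a vehicle comparison doesn't separate from rerouting. The dose will inhibit mTORC1, but to explain your result that would have to substantially block endosome-to-Golgi transport within 45 minutes. Its main early effects are on translation and autophagy, whereas rerouting directly removes a coat adaptor that binds this receptor. I consider mTOR an unlikely explanation, and giving rapamycin to cells lacking the FRB anchor would be a simple confirmation.

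Another possibility is that blocking Golgi export indirectly starves endosomes of retrieval machinery. That is a serious concern after days of knockdown, but your tagged subunit supplies AP-1 function until the drug is added, and rerouting takes only minutes, leaving much less time for secondary changes.

Provided your AP-1 staining confirms its move to mitochondria, I would conclude that AP-1 is needed for efficient retrograde transport of the receptor from endosomes to the trans-Golgi network. This doesn't exclude an additional outward role, which your assay doesn't directly measure.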